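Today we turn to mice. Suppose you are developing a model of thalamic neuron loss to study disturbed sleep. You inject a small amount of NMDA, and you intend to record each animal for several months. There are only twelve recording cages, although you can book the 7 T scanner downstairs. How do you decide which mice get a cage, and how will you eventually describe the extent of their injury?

Those questions need separate measurements. In rat thalamus at 7 T, a successful infusion is already bright on T2 images after one hour, and that is when the patch is biggest. Vehicle barely shows, and failures show little. So scan early, add up the bright areas and multiply by slice spacing. But remember that you are seeing oedema, which covers around five times the eventual lesion, with wide variation.

For permanent damage, you might reach for cresyl violet. Unfortunately, glia take up the dye and disguise the border. At low magnification, expect to find about half the lesion, and less months later. Use NeuN, which marks neurons. From a random start, outline the neuron-free region on every fourth 40 µm section, then multiply total area by 0.16 mm.

Will this transfer to mice? You must check, because even the rat findings vary between laboratories. A smaller dose or weaker magnet may delay the visible signal. Scan pilot mice and vehicle controls at one hour and later, then derive your cutoff from their histology.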